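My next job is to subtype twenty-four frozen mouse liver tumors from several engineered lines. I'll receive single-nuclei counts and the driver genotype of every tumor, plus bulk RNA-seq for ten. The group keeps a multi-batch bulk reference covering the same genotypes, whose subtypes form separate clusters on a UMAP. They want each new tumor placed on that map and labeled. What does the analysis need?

A rushed answer could give a tumor a label that reflects its normal nuclei. In some human tumors, those counts can shift a whole-sample sum away from its own bulk profile, and leaving them out repairs the match. Findings vary by lab and aren't established for mouse liver, so I'll let my ten pairs choose between the two sums.

1. I'll identify neoplastic nuclei by markers and confirm them by inferred copy number, taking care to separate them from normal hepatocytes.
2. I'll sum counts per tumor twice, over all nuclei and over neoplastic nuclei only, and quantile-normalize both sets to the reference's target distribution.
3. I'll fit each reference gene against batch and driver genotype, giving zero weight to samples of unknown genotype and to any cluster marked by adjacent normal tissue.
4. Separately for each new set, I'll calculate each gene's offset as mean(expression − reference coefficient for that sample's genotype), and subtract it to correct for platform.
5. I'll keep reference genes that have no missing values and a coefficient of variation more than 3 median absolute deviations above the median. Any gene absent from my profiles gets the mean of the 15 nearest bulk samples by cosine distance.
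6. I'll mean-center and project into the fixed embedding with uwot's `umap_transform`. If the reference model needs building first, I'll use n_neighbors = 15, min_dist = 0.1, n_epochs = 1000, metric = "cosine" and nn_method = "annoy".
7. I'll read provisional labels from neighboring bulk samples, then score both versions of each paired tumor against its bulk profile, by label and by correlation.

That last step decides what I hand over. If the scores are level, either set will do. Otherwise, I'll label all twenty-four tumors from the set that tracks bulk better.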